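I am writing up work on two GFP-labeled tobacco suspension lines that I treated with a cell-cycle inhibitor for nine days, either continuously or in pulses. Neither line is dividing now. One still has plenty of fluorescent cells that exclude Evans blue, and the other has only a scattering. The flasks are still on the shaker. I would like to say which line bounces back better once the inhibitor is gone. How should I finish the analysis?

Follow those flasks through washout before naming a winner. Your fluorescent cells have kept their protein and membranes, but they may have lost the capacity to divide. The sparse line could recover more often if its few survivors remain competent.

Wash each independent flask into inhibitor-free medium, set a deadline, and check weekly for increasing cell numbers, confirming growth by subculture. For each line and schedule, report flasks regrown divided by flasks washed, with a binomial interval. Rank the lines on those fractions, and describe failures as showing no regrowth by that date.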